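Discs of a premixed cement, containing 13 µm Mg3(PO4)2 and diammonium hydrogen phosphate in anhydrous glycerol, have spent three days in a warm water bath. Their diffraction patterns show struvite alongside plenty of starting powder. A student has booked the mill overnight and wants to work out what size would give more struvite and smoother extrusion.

Consider how those peaks arise. Each mole of reacted magnesium takes six moles of crystal water to become struvite, or one to become dittmarite. The paste supplies none. Milling adds surface, but probably narrows pores and seals the exterior early, starving even thin discs. Expect similar conversion, much more dittmarite and possibly almost no struvite. Flow, meanwhile, benefits when small grains fill gaps between large ones and free the glycerol. It follows that the student should keep the powder coarse, blending three parts with one part 3–4 µm powder if extrusion requires it. Because this mechanism is inferred, check the phases by Rietveld refinement.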